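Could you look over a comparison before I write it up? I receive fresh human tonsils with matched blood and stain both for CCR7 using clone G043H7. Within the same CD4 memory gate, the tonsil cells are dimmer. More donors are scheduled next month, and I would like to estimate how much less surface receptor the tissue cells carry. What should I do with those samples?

Tonsil chemokines could be covering receptor that is still present. CCL19 can do this with the anti-mouse clone 4B12, but reports conflict and your clone needs its own test. Incubate blood cells with and without CCL19 on ice, then stain cold.

If binding is unaffected, skip stripping. If it falls, divide every sample between a mock wash and ice-cold 0.2 M acetic acid with 0.5 M NaCl. Pilot 15–60 seconds, choosing the shortest harmless exposure that restores loaded cells. Neutralize promptly, wash twice and stain. Tonsil cells rising to match washed blood cells would indicate masking.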